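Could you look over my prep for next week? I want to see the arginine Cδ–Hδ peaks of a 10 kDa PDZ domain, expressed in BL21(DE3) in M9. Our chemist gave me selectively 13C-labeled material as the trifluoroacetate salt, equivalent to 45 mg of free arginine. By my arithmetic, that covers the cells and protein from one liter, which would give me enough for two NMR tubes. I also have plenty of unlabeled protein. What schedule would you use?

Make a smaller batch, about 450 mL. Your arithmetic assumes that added arginine shuts down the cells' own production, but strong labeling takes about double the calculated amount. Enrichment rises sigmoidally, from low values at 40 mg/L or less to above 85% at 80–120 mg/L. Your liter would sit near the foot of that rise and probably give you two weak samples.

1. Bind the salt to a cation exchanger, elute with dilute ammonia, dry it and weigh the free arginine.
2. Set the culture volume to give 100 mg/L from what you recover.
3. Add it when the OD600 reaches about 0.6. Induce 30 minutes afterward and allow three hours at 37 °C.
4. Run 1H–13C HSQCs on the product and your concentrated unlabeled protein. Take labeled-to-unlabeled height ratios for the methyls, whose mean is s, and for each clear arginine peak, giving R. The average of 0.011 × R/s approximates your enrichment.

Please don't skip the last step, because not every group sees the same dose response.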